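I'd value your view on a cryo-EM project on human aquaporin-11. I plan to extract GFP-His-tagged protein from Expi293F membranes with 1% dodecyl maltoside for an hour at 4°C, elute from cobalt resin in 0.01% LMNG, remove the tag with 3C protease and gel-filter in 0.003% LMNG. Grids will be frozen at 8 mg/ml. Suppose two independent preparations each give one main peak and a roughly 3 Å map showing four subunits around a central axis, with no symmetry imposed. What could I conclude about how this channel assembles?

The useful feature of your supposed result is that four subunits emerge without imposed symmetry, at a resolution where you can trace helices and recognize many side chains. That lets you confirm that each subunit is AQP11 and inspect the contacts directly.

The main alternative is that the detergents changed the assembly. Dodecyl maltoside can strip lipids and loosen weak interfaces, and repeating the same protocol would repeat any such effect. However, both it and LMNG are mild, and their usual damage is dissociation or aggregation. To mislead you here, they would have to dismantle a different native oligomer and rebuild it almost uniformly into a tetramer ordered enough to reach 3 Å. That is unlikely, especially since tetramers are the usual aquaporin arrangement. Subunits facing the same way, with extensive packing between their transmembrane helices, would leave little reason to suspect it.

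I also considered whether freezing at 8 mg/ml, followed by particle selection, could favour a minor or concentration-driven species. For that to change the answer, the main gel-filtration peak would have to contain something other than what you reconstructed. The concentration is ordinary for a membrane protein in detergent, and crowding generally produces loose contacts between existing particles. Provided the map comes from the dominant well-defined particle class, this is a small concern. Tag-driven association is also improbable, since you remove the GFP before gel filtration.

You could conclude that human AQP11, expressed and purified this way, forms a stable homotetramer, and that this is very likely its assembly in the membrane too. You could describe the interfaces and assess how closely it follows fourfold symmetry before applying C4 refinement. The maps would not exclude minor states or partners in native tissue, nor show that the central axis conducts anything, since aquaporin water pores lie within individual subunits.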